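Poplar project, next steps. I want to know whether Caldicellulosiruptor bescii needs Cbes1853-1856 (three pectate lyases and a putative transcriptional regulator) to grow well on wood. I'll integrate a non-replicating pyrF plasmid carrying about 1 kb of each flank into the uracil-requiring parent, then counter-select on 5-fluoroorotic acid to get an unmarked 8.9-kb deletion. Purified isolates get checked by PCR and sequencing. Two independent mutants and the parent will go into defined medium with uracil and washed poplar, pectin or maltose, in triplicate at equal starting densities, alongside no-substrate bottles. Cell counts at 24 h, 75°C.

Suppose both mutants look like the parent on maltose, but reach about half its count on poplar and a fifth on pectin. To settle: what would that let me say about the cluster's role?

Let's start with what we're counting. Cell counting was built for evenly suspended cells in clear broth, and it assumes the liquid represents the whole culture. Maltose and dissolved pectin largely satisfy that, but poplar is a solid to which C. bescii attaches. Could the missing mutant cells simply be on the wood? If a fifth of the parent's cells were attached, roughly three fifths of the mutant's would have to be. That is a large shift, with no obvious reason for losing lyases to cause it, and the pectin result shows a real defect without wood. We should still agitate the bottles identically before sampling.

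Could we have damaged the strain generally? Two independent mutants growing normally on maltose, with uracil supplied throughout, make that unlikely.

So, provided the no-substrate bottles stay low, we can say that the cluster is needed for full growth on pectin and poplar at 24 hours. If the mutants exceed those blanks, it is not essential on either. The pattern supports pectin breakdown helping growth on wood, whether by supplying food or exposing other polysaccharides. The claim belongs to the whole cluster, since separating the lyases from the regulator would take complementation or smaller deletions.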